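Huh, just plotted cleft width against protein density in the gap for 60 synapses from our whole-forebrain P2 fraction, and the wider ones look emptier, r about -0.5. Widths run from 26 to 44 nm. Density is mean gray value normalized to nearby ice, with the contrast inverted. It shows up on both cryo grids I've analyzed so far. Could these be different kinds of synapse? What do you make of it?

They could be, but my first guess is similar amounts of protein spread across wider gaps. Going from 26 to 44 nm would dilute it by about 40%.

1. Subtract the ice baseline and integrate the signal across each cleft. A flat trend against width supports dilution, while a decline suggests less material.

2. Exclude about 5 nm beside each membrane and replot, since membrane blur and defocus fringes affect narrow clefts most. Check defocus and ice thickness as covariates too.

3. Score PSD thickness and broken bridges blind to width. Distinct PSD groups would support different types, whereas broken bridges suggest damage.

4. Replot junctions with sealed postsynaptic compartments and open membrane patches separately. Open ones may widen during isolation despite normal PSDs, so a trend that vanishes within each class suggests a preparation effect.

If the trend survives, repeat it in an independent preparation, ideally from one brain region, before assigning types.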